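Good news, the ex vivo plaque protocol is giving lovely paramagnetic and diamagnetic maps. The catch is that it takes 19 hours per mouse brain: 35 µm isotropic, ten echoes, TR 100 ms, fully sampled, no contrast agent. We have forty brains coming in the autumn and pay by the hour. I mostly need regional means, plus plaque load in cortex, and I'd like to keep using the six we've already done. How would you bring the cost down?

I'd scan several brains at once, keeping your voxel size, echo times, TR and sample preparation. Plaque load needs the resolution, regional means also depend on it, and unchanged contrast gives you the best chance of keeping the first six. Four per session would take you from 760 hours to about 190, provided they fit your present phase-encoding field of view and the coil's uniform region. Brains placed end to end along the readout need no extra phase encoding. Check shim and SNR first, especially if you need a larger coil.

Also look at where the time goes. A snug 12 by 9 mm cross-section takes about 2.5 hours per average at your settings, so 19 hours suggests seven or eight averages, echoes collected in separate passes, or a lot of empty space. Empty space can be filled with brains. Halving the averages halves the bill but costs about 30% of your SNR.

If only one brain fits, try fewer averages first, or twofold undersampling with compressed sensing if you aren't averaging. You can test either for free by discarding data from your six, provided you kept the raw k-space and any separate averages. Choose the shortest version whose errors are small beside your expected group difference. Watch plaque load most closely, since noise adds false plaques and regularisation erases small ones.

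If the brains can be sectioned afterwards, the cheapest route may be a 70 to 100 µm scan for regional means, taking an hour or so, with plaque load from histology. However, coarse voxels blur plaques and their fields, and can raise cortical paramagnetic means while lowering diamagnetic magnitude, mimicking more iron and less amyloid. First crop the k-space of your six and rerun the whole pipeline to see whether that bias is tolerable. If so, rescan the six that way too, since you can't pool across resolutions. I'd skip gadolinium for this cohort, because it changes relaxation and susceptibility and would make pooling difficult.

Before autumn, rescan two of the six in the final setup to check for bias. Mix experimental groups within each session, keep fixation times consistent, and process each brain with its own mask. Add an asymmetric marker to the holder so you can tell which brain is which.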